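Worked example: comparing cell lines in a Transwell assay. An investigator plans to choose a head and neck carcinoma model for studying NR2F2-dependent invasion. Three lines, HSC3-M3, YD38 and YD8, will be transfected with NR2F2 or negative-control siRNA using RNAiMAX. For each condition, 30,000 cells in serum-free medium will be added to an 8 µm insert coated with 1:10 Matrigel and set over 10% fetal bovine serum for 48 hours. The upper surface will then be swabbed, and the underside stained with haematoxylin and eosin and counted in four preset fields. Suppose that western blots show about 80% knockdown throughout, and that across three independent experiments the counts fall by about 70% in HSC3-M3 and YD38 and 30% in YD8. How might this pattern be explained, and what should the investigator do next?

With knockdown similar throughout, I can't readily blame YD8's weaker response on poor transfection. Each line is also compared with its own control, which accounts for differing baseline invasiveness.

Could slower proliferation mimic reduced invasion? A 70% fall would require losing about 1.7 doublings in 48 hours, close to complete arrest even for well-fed cells. These start in serum-free medium and must cross Matrigel, so growth is unlikely to explain most of that effect. YD8's 30% fall needs only half a doubling, so I would interpret it more cautiously.

An off-target siRNA effect is also possible, although nothing in the pattern particularly suggests one.

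My likeliest reading is that invasion depends more strongly on NR2F2 in HSC3-M3 and YD38, while YD8 relies more on other pathways or manages with the residual protein. I would take HSC3-M3 or YD38 forward, favouring whichever has the more robust control invasion, and keep YD8 as a less responsive comparator. Next I would confirm the effect with an independent siRNA or siRNA-resistant rescue, count viable cells in parallel under matching conditions, and compare baseline NR2F2 and downstream invasion markers across the lines.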